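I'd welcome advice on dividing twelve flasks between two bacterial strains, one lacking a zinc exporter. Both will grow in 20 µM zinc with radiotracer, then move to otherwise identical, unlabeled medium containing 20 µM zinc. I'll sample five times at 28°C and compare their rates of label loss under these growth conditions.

Before allocating flasks, I ask whether the measuring step acts on the living system, since that biases every replicate alike. The actin marker Utrophin-GFP, for instance, slows the fly cells whose movement it reveals.

A zinc chase can also interfere, by flooding an export-deficient strain with extra metal and slowing tracer loss. But it has to raise the cells' exposure to do so. Yours go from 20 µM to 20 µM, so only the label changes, and there is no added dose.

Go ahead with six independent cultures per strain, running two of each on each of three days. Fit one exponential rate constant per flask, and compare strains with day as a blocking factor, counting flasks rather than time points as replicates.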